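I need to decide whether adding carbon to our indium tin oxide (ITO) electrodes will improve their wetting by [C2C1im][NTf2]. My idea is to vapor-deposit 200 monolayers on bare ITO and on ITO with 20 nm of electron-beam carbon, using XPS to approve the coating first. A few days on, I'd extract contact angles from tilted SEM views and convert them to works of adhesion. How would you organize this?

First establish what the droplets are standing on. Your planned dose leaves ITO exposed even when the carbon passed XPS, although how much has not been measured. Those angles cannot give adhesion to carbon alone. Start both surfaces at 100 monolayers, and add an undosed coated piece handled identically. Compare all three by high-magnification SEM, checking gaps and edges for bare ITO texture and small droplets. If both coatings have openings, fix the preparation. If only the dosed coating does, go lower. Calculate adhesion only at a matched dose that passes, away from edges.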